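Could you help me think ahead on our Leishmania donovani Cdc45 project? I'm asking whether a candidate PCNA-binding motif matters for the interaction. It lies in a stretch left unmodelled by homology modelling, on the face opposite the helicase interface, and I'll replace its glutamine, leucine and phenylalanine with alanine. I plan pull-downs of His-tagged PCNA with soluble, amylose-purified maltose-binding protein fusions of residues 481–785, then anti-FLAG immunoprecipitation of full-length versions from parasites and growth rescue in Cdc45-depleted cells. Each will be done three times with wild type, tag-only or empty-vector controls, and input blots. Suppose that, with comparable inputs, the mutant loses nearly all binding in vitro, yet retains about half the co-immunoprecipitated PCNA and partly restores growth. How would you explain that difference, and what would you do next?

Your two binding assays respond to different things. The purified pull-down reports direct contact with one fragment, whereas immunoprecipitation recovers any PCNA travelling with Cdc45, including PCNA linked through other replisome proteins or DNA. You could therefore see substantial co-precipitation with no direct contact at all.

I did consider whether the three alanines simply misfold the protein, particularly as maltose-binding protein can keep damaged partners soluble. However, a probable surface loop away from the helicase interface should tolerate substitutions, although being unmodelled doesn't prove that it is flexible. Comparable inputs and rescue above empty vector also argue against gross misfolding. A local effect remains possible, but general damage is a poor explanation for this pattern.

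My reading would be that the motif mediates direct binding by this fragment, while full-length mutant Cdc45 remains associated with PCNA indirectly, or possibly through a second site. Partial rescue suggests that the contact helps growth without being indispensable, allowing for residual endogenous Cdc45.

Next, repeat the immunoprecipitation with and without Benzonase, confirming digestion, and blot for MCM or GINS subunits. Normal helicase association would support intact folding. If nuclease removes the remaining PCNA, DNA was the bridge. If it persists, test purified full-length mutant to distinguish a second site from a protein bridge.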